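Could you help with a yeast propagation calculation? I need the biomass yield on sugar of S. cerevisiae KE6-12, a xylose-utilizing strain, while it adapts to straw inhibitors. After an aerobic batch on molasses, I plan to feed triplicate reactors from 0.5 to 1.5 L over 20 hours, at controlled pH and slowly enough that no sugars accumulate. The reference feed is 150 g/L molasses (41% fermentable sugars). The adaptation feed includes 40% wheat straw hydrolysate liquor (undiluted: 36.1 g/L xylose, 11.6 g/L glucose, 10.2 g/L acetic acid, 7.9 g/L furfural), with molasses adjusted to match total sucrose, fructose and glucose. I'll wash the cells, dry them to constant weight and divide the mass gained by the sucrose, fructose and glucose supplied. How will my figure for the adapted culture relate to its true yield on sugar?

Let's start with what goes into each reactor. We add one litre of feed, so the reference receives 150 × 0.41, or 61.5 g, of sucrose, fructose and glucose. The adaptation feed matches that with about 4.6 g of hydrolysate glucose and 56.9 g of molasses sugars. However, its 0.4 L of liquor also brings 14.4 g of xylose, 4.1 g of acetic acid and 3.2 g of furfural.

Now we ask whether that xylose becomes cells. This strain can use it, and a slow aerobic feed keeps glucose low enough that competition for uptake is weak. Since no sugars accumulate, the xylose is being consumed. We therefore have about 75.9 g of sugar supporting growth, with only 61.5 g in our denominator. The ratio is 1.23, and the omission would be negligible only if most of the xylose stayed in the broth. Even if xylose makes biomass less efficiently than glucose, it still belongs in a yield on total sugar.

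We should also consider the acetate, which sugar-limited aerobic yeast can consume. At roughly 0.3 to 0.4 g of cells per gram, it might add 1.5 g to about 30 g of biomass, or around 5%. That deserves a mention when reporting, but it is the smaller effect. Any energy spent coping with acid and furfural lowers the real yield, so it does not correct our accounting error.

Your figure will therefore overstate the adapted culture's true yield on sugar by about 23%. A true 0.45 g/g would read as about 0.56 g/g, which could hide an inhibitor penalty or make adaptation look beneficial. We should divide by all sugar consumed, about 75.9 g, confirming residual xylose and xylitol by HPLC. To attribute a difference to the inhibitors, we should also add 14.4 g/L xylose to the reference feed.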